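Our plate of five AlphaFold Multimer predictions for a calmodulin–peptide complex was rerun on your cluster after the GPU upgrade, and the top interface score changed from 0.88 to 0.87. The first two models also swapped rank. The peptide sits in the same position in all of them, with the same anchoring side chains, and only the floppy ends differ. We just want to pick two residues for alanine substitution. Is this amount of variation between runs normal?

Yes, that is entirely normal, and you can go ahead and choose your residues. Different hardware or random seeds can shift a score by 0.01, which is enough to swap nearly tied models. What matters is that the peptide position and anchors agree, as yours do.

I'd pick the two large hydrophobic side chains buried most deeply in calmodulin's pockets, usually one in each lobe. They are typically tryptophan, phenylalanine, leucine or isoleucine, and often sit at positions 1 and 10 or 1 and 14, counting from the first anchor. Check that both have high local confidence, ideally pLDDT above 80, and ignore the floppy ends. If this is an IQ motif, the conserved isoleucine is a good first choice.

Make both single mutants and the double, because calmodulin is accommodating and one alanine may only weaken a tight interaction. If you want a control, substitute an outward-facing residue too, preferably an uncharged one, since basic residues often contribute to binding.

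Compare them with wild type in about 1 mM calcium and, separately, in 2 mM EGTA. Use a titration if you can, as a pulldown at high concentration can hide a large loss of affinity. If the double still binds well, changing the main anchor to glutamate is a more disruptive option.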